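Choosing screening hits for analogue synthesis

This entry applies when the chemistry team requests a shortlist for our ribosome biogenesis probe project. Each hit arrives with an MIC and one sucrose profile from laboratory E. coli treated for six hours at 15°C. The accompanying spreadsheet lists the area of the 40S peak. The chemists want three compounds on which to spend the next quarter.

1. Set aside the ranking by area. Six cold hours is about one doubling, after which even vancomycin can generate a 40S particle, possibly by lysis. Ranking on this signal could direct synthesis toward cell damage.

2. Retest hits beside vehicle, vancomycin and tetracycline. The vancomycin effect is sparsely documented, so establish how each control behaves in our hands.

3. Dose together with [14C]-uridine and sample at about four minutes, one hour and six hours. Give most weight to labeled particles that precede lysis or any vancomycin peak, because late ones may reflect injury.

4. Seek RbfA or DeaD in those fractions by mass spectrometry. Bound assembly factors support a precursor, whereas absent late-binding proteins also fit degradation.

5. Wash the cells and chase for three hours with a 1000-fold excess of unlabeled uridine to show maturation. Chase vehicle too, because leftover label enters ribosomes for about half an hour.

6. Shortlist passing hits only if bulk translation, cell-free translation and ribosomal protein synthesis persist above the MIC, since protein shortage stalls assembly indirectly.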